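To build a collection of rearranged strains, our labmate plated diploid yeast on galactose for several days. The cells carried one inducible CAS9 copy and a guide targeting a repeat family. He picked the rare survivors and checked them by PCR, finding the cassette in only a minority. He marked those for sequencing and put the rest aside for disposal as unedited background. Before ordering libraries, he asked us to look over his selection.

He should retrieve the rejected clones. Repeat cutting promotes chromosome loss and loss of heterozygosity, so it probably removed CAS9 while altering the rest of the genome. Survivors typically carry around three alterations, not counting aneuploidy, even though most lack the cassette. He should sequence clones regardless of PCR result and score the selected cassette loss separately. That will also test this expectation, which has only modest support. Next time, two to four hours of galactose followed by glucose should give a similar yield per clone with far less killing.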